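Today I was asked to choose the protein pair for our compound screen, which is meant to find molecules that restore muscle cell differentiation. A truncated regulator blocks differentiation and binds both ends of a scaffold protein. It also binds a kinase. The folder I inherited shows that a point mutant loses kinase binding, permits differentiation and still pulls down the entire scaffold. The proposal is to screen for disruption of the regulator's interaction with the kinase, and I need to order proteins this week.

Ordering now could commit us to screening the wrong interaction. The mutant might have let go of one end of the scaffold while pulling it down by the other.

I need the original and mutant regulator, exactly as used in the differentiation assay, tested against the entire scaffold and versions missing either end. If both contacts hold individually, I can justify the kinase screen. If either truncation binds only the original regulator, that scaffold contact is also a candidate, and I must separate the two effects before choosing.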